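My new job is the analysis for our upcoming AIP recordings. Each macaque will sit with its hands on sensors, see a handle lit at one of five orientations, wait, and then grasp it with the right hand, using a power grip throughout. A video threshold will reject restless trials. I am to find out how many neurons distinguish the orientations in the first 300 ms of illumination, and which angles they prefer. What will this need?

First, can I rely on the ordinary trial rejection? I would hesitate if a cue chose between hands and I wanted to call the resulting tuning preparatory. Small movements can slip under a strict threshold and disclose which hand was instructed, though the evidence goes no further than one monkey. In that design I would keep the continuous traces and try to decode the hand from them, animal by animal.

But here every trial uses the right hand. There is no hand instruction for a twitch to disclose, and no left versus right contrast for it to contaminate. I am comparing early responses to a visible handle at different angles, and orientation tuning appears unaffected even where the hand problem occurs.

So the work is routine. I need spike counts from 0 to 300 ms after illumination, a one-way ANOVA across orientations for each neuron, and control of the false discovery rate. I will plot tuning curves and give preferred angles and tuned fractions for each monkey. I will use the accepted trials as they stand and run the standard analysis.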